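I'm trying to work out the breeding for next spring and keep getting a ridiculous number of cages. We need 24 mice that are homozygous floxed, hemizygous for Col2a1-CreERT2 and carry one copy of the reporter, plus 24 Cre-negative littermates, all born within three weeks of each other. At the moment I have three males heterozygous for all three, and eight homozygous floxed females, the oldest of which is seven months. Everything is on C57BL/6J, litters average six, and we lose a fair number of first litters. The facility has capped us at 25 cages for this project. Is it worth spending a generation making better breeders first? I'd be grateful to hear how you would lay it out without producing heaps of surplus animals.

Yes, make better breeders first. Assuming unlinked loci and females without the reporter, your present cross gives one target pup in eight, so you need about 32 litters. A homozygous floxed male carrying Cre and one reporter copy gives one in four, or 16 litters. If he is also homozygous for the reporter, every pup is a target or a control, and you need just eight. That takes two generations, so allow about seven months until the cohort is born.

Set up all eight females with your three males now, as the oldest are running out of time. From roughly 48 pups, expect three homozygous floxed males with Cre and reporter, and six homozygous floxed Cre-negative females, half with the reporter. Let them produce a second round, since those numbers are thin.

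Next, cross those males to the reporter-positive females. One pup in 16 will be a Cre-positive, reporter-homozygous male, so expect only two or three from six to eight litters. Use an assay that distinguishes one reporter copy from two. All pups are homozygous floxed, so the Cre-negative daughters become your final dams.

For the cohort, aim for 11 litters from about 16 females, housed in pairs, rotating the males through over two weeks. Reporter-heterozygous dams would give some pups two copies, so use reporter-negative dams, topping up from a couple of plain floxed breeding cages. Reporter-homozygous dams with reporter-negative, homozygous floxed Cre males work equally well. Eight breeding cages plus about 12 for weanlings fit your cap once earlier breeders are retired. If time permits, let the dams rear one litter first, and add male bedding three days before mating to tighten the births.

If spring is too close, stop after one generation and run two balanced cohorts of nine or ten litters, provided the three-week window can apply to each. These numbers assume both sexes are usable, so double them otherwise. Also check linkage now: a Rosa26 reporter is on chromosome 6, and a floxed gene nearby would change the ratios.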